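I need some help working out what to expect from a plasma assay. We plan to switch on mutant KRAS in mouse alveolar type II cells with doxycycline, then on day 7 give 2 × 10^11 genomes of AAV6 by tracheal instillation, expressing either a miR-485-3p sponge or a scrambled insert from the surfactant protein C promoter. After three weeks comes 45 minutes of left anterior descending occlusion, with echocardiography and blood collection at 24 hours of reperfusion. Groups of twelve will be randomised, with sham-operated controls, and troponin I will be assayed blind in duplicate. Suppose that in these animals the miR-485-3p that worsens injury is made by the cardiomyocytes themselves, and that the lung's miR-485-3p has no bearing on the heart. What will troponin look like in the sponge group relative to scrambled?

A sponge is a transcript carrying repeated binding sites for a microRNA. It works by competition inside the cell that makes it, so it must be abundant there to draw the microRNA away from its natural targets. AAV6 instilled into the trachea mainly transduces lung epithelium, and the surfactant protein C promoter further restricts expression largely to alveolar type II cells. Your treatment should therefore reduce miR-485-3p activity in those cells, which on your assumption has no bearing on the heart.

The one route to a cardiac effect worth weighing is vector escape, since AAV6 transduces heart muscle well when it reaches the circulation. To lower troponin, it would have to enter a substantial share of the cardiomyocytes in the territory at risk and then make plenty of sponge in them. Broad cardiac transduction usually takes roughly 10^11 to 10^12 genomes or more delivered directly into the blood, with a promoter active in muscle. Only a small fraction of your 2 × 10^11 should leave the lung, and any that reaches the heart carries a promoter that is essentially silent there. You might detect some vector genomes in cardiac tissue by PCR, but those two barriers together make meaningful knockdown very unlikely.

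The cardiomyocytes will thus keep their own miR-485-3p activity in both groups. KRAS induction, doxycycline and capsid exposure are shared, so they should not separate the groups either.

Expect troponin I to be about the same in sponge and scrambled animals. Both should be well above their shams at 24 hours, with considerable scatter from differences in ligature position and area at risk. With twelve per group the means will not match exactly, but there should be no systematic reduction with the sponge, and echocardiography should show similar impairment in both.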